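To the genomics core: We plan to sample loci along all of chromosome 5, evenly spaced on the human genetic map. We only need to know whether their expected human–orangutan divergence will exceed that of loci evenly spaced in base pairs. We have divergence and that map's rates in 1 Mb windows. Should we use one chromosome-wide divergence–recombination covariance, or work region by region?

Reply: A human map may fit orangutans imperfectly, but that is harmless here, since it is the very map that places your loci.

One covariance does pool unlike regions, which misleads when the total is taken to describe a part. In hair cells, for instance, a persistently bright zone, probably trapped dye, hides a calcium fall elsewhere. In apes, rapidly diverging chromosome ends can conceal a negative interior covariance that deepens with split time, possibly through purifying selection. Reports are mixed, so check that if you ever study the interior.

Your question, however, concerns the total itself. The map-weighted mean exceeds the ordinary mean by exactly the covariance divided by the mean recombination rate, whatever the interior does. Keep every window, ends included, and calculate that ratio. If it is positive, expect your loci to be more divergent.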